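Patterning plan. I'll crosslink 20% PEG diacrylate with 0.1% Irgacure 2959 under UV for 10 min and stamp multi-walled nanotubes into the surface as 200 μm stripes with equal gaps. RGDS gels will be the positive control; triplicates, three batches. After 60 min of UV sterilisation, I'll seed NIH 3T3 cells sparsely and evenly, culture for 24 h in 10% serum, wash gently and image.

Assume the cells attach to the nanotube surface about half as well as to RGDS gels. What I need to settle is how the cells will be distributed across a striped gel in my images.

Your pattern depends on how the nanotube stripes compare with the PEG between them, so the first question is whether cells could also attach in the gaps. Serum supplies vitronectin and fibronectin, and PEG diacrylate is not perfectly protein resistant, particularly where it is damaged. To erase the pattern, though, the gaps would have to approach the stripes in adhesiveness, which means nearly half the RGDS level. A cured 20% gel normally supports very little 3T3 attachment over 24 h, even in serum, and an hour of sterilising UV is unlikely to close that difference. The gaps also give you a bare-gel comparison within every image.

I also considered whether cells could bridge the gaps. A spread 3T3 cell is roughly 30 to 100 μm long, well short of 200 μm, and a sparse culture will divide only about once in this time. That is too little growth to form sheets spanning the stripes. Cells landing on PEG should stay round, and will either drift onto a stripe or leave with the wash.

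You should therefore see bands of attached, spread cells following the 200 μm nanotube stripes, separated by nearly empty gaps with an occasional round cell or small clump. Cells at the borders may align along the edge, while those in the middle should point in various directions. As a rough estimate, density on the stripes will be half that on the RGDS gels, and the average over the whole striped gel will be a quarter, or somewhat more if cells drift in from the gaps before you wash. With sparse seeding, the bands will look dotted, so use fields covering several stripes and overlay the cells on a brightfield image of the dark nanotubes.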